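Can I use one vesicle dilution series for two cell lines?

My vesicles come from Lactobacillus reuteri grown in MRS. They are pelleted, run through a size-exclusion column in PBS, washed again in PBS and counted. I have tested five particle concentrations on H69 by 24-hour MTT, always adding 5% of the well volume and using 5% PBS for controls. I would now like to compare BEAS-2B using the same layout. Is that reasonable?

Yes, use the same series on both lines and keep the PBS control. Hold the added volume at 5% in every treated and vehicle well, seed each line within the assay's linear range, and include untreated cells and cell-free blanks. Calculate 100 × (vesicle-treated − blank)/(PBS control − blank), plot it against particles per millilitre, and compare curves from independent preparations. Report an IC50 with its confidence interval only if your data span the halfway point.

Carrying a dose between these lines becomes risky when the sample is still in MRS. The broth can halve the BEAS-2B readout at approximately 3%, versus approximately 30% for H69. With crude supernatant, you would therefore dilute far below 1% and compare only where both lines tolerated the broth, since an overwhelmed control corrects nothing reliably.

Your column and wash have exchanged the broth for PBS, which cells ordinarily tolerate at 5%. An MRS titration would test something you are no longer adding, so there is no reason to lower your doses on that account.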